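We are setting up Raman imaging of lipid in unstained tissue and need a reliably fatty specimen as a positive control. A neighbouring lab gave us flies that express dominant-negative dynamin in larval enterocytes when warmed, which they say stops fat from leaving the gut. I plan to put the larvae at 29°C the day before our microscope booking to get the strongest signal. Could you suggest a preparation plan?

Warm the larvae about 6 hours before dissection, on the day of your booking. Droplets in these guts build up within 3 to 6 hours but are strongly reduced by 24, possibly because lipid uptake also fails. Your day-old positive control could look like a negative one.

Keep the larvae at 18°C, then transfer batches to prewarmed food at 29°C, timed for each imaging slot. The window rests on qualitative imaging of second instars, so confirm loading in siblings with Nile red against warmed driver-only controls. If droplets are sparse, try earlier first.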